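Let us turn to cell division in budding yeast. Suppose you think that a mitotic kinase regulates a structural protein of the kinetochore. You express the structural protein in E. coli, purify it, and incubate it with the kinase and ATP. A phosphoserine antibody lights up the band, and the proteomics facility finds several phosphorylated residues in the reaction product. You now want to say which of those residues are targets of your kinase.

To answer that, you have to know what the protein looked like going in. Bacteria have protein kinases too, and they can phosphorylate serines, threonines and tyrosines on a eukaryotic protein that has no kinase domain. Your blot and your spectra add old and new phosphate together. That can create a false substrate or bury a real increase.

So here is the step that matters most. Take one batch for the whole experiment, and examine it untreated, by blot and by mass spectrometry, searching all three residues. Another batch cannot stand in for it, because phosphatase inhibitors, for example, may preserve the bacterial modification. If there are several bands, examine each, since running faster does not mean being unmodified. We have too little evidence to say how common this background is. If you find none, carry on with ordinary controls.

Suppose you do see a signal. Could the antibody just be sticky? Phosphopeptides or loss of signal after phosphatase treatment point to real phosphate, but a surviving signal does not establish stickiness. Calf intestinal and shrimp alkaline phosphatases can fail, and even extra lambda phosphatase can leave some behind. If you dephosphorylate, check the outcome, then remove or inhibit the phosphatase before the kinase goes in.

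Next, measure what is newly added. Gamma-labelled radioactive ATP is best, because existing phosphate stays invisible. Run no-substrate, no-kinase and inactive-kinase controls. With antibodies, divide each unsaturated phospho-signal by the amount of substrate, then subtract the no-kinase ratio from the complete-reaction ratio. Believe only a repeatable rise that needs ATP and active enzyme.

Finally, map reacted and unreacted protein side by side. Your kinase earns credit for sites that appear or grow, and mutating those should lower fresh incorporation. Uncovered stretches remain unknown, and a bacterial site may mean nothing in yeast, even with an excellent prediction score.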